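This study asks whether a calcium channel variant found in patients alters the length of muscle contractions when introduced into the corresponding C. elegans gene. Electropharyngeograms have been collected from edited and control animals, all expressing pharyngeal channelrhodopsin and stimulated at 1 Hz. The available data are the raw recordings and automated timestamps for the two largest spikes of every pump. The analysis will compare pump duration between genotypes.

The pharynx repolarizes in two stages after the E spike starts a pump. The corpus produces the large R spike, and the terminal bulb produces the smaller, later r. Conventional E-to-R scoring can therefore overlook extended terminal bulb contraction. The L-type antagonist nemadipine-A, for example, can prolong paced wild-type pumps measured to r without clearly shifting R.

Our primary outcome will be t(r) − t(E). After excluding the first five pumps per train, a scorer unaware of genotype will locate r manually, since automatic detection is unreliable. The scorer will seek a recurring deflection with R's polarity anywhere between R and the next pump. Ambiguous spikes will be entered as missing, with no substitution of R, and scorable fractions will be reported by genotype.

Secondary outcomes will be E-to-R and R-to-r. All tests will be two-sided and use one summary per animal.

Because support for this endpoint is limited and inconsistent across laboratories, we will verify it on grinder video, timing movement onset to maximal displacement, before describing duration as unchanged.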